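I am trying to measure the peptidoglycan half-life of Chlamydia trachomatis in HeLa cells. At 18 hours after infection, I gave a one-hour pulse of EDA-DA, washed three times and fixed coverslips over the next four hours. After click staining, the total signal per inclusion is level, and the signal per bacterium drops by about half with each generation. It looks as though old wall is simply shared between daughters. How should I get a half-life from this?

You will need to repeat the chase with incorporation stopped. Chlamydia can keep using retained EDA-DA after washing, so a ring that is constantly destroyed and relabeled produces exactly your pattern. Under a block, expect most of the signal to disappear well within an hour.

First confirm that 125 µM MP265 prevents labeling when added together with EDA-DA. Then pulse, wash and divide your wells among MP265, vehicle and excess D-Ala-D-Ala. The unlabeled dipeptide suppresses relabeling poorly, so it cannot replace the inhibitor. Collect coverslips at 0, 5, 15, 30, 45 and 60 minutes and hourly thereafter.

Wash MP265 out of extra wells after an hour, add probe-free medium, and fix 30 and 60 minutes later. Reappearing rings show that the bacteria are active and still have label to draw on, whether stored or recycled.

Fit background-subtracted totals from the blocked inclusions to L(t) = A·exp(−kt) + C and calculate ln(2)/k. Check bacterial counts and viability, and repeat with 75 µM A22, which is more toxic. Report the half-life as measured during synthesis arrest, since the drugs might affect degradation.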